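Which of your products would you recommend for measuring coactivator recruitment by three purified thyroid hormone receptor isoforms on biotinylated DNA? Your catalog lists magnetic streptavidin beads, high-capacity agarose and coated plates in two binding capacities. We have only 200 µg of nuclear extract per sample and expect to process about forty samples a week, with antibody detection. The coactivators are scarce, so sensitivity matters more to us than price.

I would use the magnetic streptavidin beads, with Western blot detection. They wash quickly with little loss and can be eluted in 15 to 20 µL, so everything recovered from a sample fits in one lane. Forty samples a week is comfortable with a magnetic rack.

These are reasonable starting conditions:

- Use about 100 to 200 µg of beads carrying 2 to 5 pmol of biotinylated DNA with a DR4 response element. Check coupling, since long fragments bind less efficiently.
- Titrate each isoform in twofold steps from about 0.125 to 4 receptors per binding site, ideally with equimolar RXR. Wash away unbound receptor, which would compete for scarce coactivators. Even then, recovery can peak and fall before the DNA is full, and isoforms may peak at different inputs.
- Add your 200 µg of extract in 100 to 200 µL, at 100 to 150 mM KCl with 0.05% NP-40, protease inhibitors and about 2 µg of poly(dI-dC). Rotate for one to two hours at 4°C.
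- Compare 1 µM T3 with vehicle, keeping each present through three quick washes, then elute in SDS sample buffer.

For each isoform, use the lowest input giving near-maximal recovery of a known shared coactivator, such as SRC-1, with T3. Include a DNA-only control and 5% input. Report background-subtracted recovery both as measured and normalized to recovered receptor, so that differences in DNA binding do not look like differences in recruitment. A shared tag or total protein stain is best for this, since isoform-specific antibodies give unequal signals. Cutting the membrane by size lets you measure receptor and large coactivators from the same lane. Confirm isoform differences at neighboring inputs.

The coated plates become attractive if throughput rises to hundreds of samples and you have an antibody specific enough for ELISA, where there is no size separation to expose cross-reactivity. I would try the lower capacity first, moving up if DNA loading limits the signal. High-capacity agarose is better for preparative work, as your samples would give tiny pellets that are easily lost.

Before committing extract to the full series, try one isoform with and without T3. If the signal is faint at both low and high receptor inputs, use a high-sensitivity chemiluminescent substrate and a template with two or three response elements, titrating again for that template.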